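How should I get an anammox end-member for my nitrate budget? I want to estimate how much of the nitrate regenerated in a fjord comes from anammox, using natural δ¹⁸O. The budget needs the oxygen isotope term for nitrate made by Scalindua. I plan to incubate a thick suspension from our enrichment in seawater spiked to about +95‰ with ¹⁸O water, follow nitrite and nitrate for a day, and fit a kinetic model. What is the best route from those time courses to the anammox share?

Your end-member will depend on the water you measure it in, so start by changing the incubation. In dense Scalindua cultures, nitrite exchanges oxygen with water within hours, and fitted oxygen effects drift with the label, although true isotope effects do not. Over a rise of roughly 120‰ in water δ¹⁸O, expect the nitrite oxidation effect to become about 8‰ more negative and the reduction effect about 5‰ more positive. Your nitrate term inherits the oxidation drift, and one water cannot show it.

1. Prepare four waters, such as unlabelled, +26, +57 and +110‰, in triplicate. Split every biomass batch across all four.
2. Fit each bottle separately, including nitrite–water exchange. Pooling now could hide the trend.
3. Calculate the nitrate term for each bottle as E = ⅔ × oxidation effect + ⅓ × water-incorporation effect.
4. Plot each oxygen effect, E and any fitted nitrogen effects against water δ¹⁸O. This exposes drift without correcting it. A trend in oxygen alone suggests a label-dependent model or calibration error. If nitrogen moves too, run differences or parameter trade-offs may be involved, though a label-dependent error remains possible.
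5. If estimates drift, refit with one biological exchange rate for all waters, trying 0.108, 0.120, 0.132, 0.150 and 0.180 per hour. Expect 0.150 to flatten the reduction trend, with some scatter left, while the oxidation trend persists. This tests sensitivity and does not measure exchange.
6. Pool only if the separate estimates are precise, agree across waters and do more than repeat their priors. Otherwise, report E by water.
7. Run the fjord budget across the full range of E. If the software needs one value, try the near-natural-water estimate first, without treating it as unbiased.

The drift may differ at fjord cell densities, so check there before transferring its size. Report the anammox share as a range, and claim only what holds at both ends.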